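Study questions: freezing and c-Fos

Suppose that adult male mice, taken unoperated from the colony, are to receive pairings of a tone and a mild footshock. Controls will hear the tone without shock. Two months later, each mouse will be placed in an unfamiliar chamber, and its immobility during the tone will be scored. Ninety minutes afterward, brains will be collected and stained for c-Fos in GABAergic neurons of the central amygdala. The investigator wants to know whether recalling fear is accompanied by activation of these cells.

Question 1. When would immobility in a central amygdala experiment need to be checked for seizures?

It needs checking when the region's neurons have been killed weeks before testing. Bilateral ablation of its GABAergic cells with diphtheria toxin A makes essentially all adult male mice epileptic by two months. Their seizures occur particularly in new surroundings, and a seizure or its aftermath can pass for freezing. With such animals, one would film a transfer to a new cage, score seizures blind and review unexplained deaths. Seizure signs or unexplained immobility would be grounds to try video and EEG during the test.

Question 2. Does that concern apply to these mice?

It does not. They are unoperated, so the central amygdala is intact throughout training and recall. The two-month wait is simply a memory retention interval, with no lesion developing during it. Moving a healthy mouse to an unfamiliar chamber does not give it this epilepsy. The GABAergic neurons are examined only by staining after death, which cannot affect the earlier behavior. Immobility evoked by the conditioned tone therefore has its usual meaning of fear.

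Question 3. How should the experiment be scored and interpreted?

Define freezing in advance as the absence of all movement except breathing, with a fixed minimum bout length. Have an observer who does not know the groups measure the percentage of time frozen before and during the tone. Compare the tone-evoked increase between conditioned and control mice. Next, count c-Fos-positive GABAergic cells in anatomically matched sections, again blind, and average within each mouse so that the animal is the unit of analysis. More freezing together with more labeled cells in the conditioned group would link fear recall with activation of this population. Go ahead with standard freezing scores and cell counts, without adding a seizure screen or EEG.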